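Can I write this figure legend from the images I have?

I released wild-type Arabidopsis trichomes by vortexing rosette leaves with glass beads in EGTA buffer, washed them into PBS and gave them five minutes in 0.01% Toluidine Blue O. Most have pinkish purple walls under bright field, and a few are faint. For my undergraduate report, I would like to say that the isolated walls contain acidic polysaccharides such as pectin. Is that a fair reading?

Yes, that reading is fair, and you can use the images you have.

A five-minute stain becomes misleading when Arabidopsis trichomes are released by gentle stirring. Those cells mostly stay pale at first and should get about an hour, probably because dye enters their undamaged walls slowly. You vortexed yours with glass beads, and trichomes handled that way mostly color within five minutes, as yours did. There is no need to repeat the work with a longer incubation.

Count the pinkish purple, faint and clear cells in several fields chosen without regard to color, and report the three classes separately. The positive fraction is the pinkish purple count divided by the total. Then choose a representative image and add a scale bar.

Your legend could read: "Trichomes were released by vortexing with glass beads in EGTA buffer and stained for five minutes in 0.01% Toluidine Blue O. Pinkish purple walls indicate acidic polysaccharides, consistent with pectin." Keep the claim to presence, because the color does not establish how much pectin survived isolation.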